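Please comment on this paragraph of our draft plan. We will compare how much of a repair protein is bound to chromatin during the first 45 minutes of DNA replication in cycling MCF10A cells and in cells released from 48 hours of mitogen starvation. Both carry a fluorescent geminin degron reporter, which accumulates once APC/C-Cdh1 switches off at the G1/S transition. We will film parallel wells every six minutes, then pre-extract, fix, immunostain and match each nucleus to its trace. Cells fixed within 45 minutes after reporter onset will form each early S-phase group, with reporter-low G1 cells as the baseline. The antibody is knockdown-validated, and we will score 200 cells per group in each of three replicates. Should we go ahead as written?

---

Let's start with what each piece does to the cells. A geminin construct might inhibit origin licensing, but the usual degron fragment lacks the region that inhibits Cdt1, so I would drop that worry. Pre-extraction will wash away soluble reporter, but you take timing from the movie. Imaging could cause damage that recruits a repair protein, although both conditions are filmed and each has its own G1 baseline. Antibody specificity is already covered.

That leaves what the reporter physically measures. It accumulates when APC/C-Cdh1 stops destroying it, whereas your question concerns time since origins fired. Those events are close, but neither is a direct readout of the other, and the fluorescent protein also needs time to mature and cross your threshold. An offset that is trivial across a whole cell cycle could consume a 45-minute window.

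Would the offset cancel between groups? Only if it were the same in both, and starvation gives us reasons to doubt that. Released cells have to rebuild cyclin A, licensing factors and their capacity for protein synthesis, while cycling cells inherit much of what they need. Both origin firing and reporter brightening could shift. I cannot confidently give the size or direction, but one group might include cells that have not begun replicating while the other is well underway. Some reporter-low baseline cells might already be in S phase too.

If your protein follows replication forks, that alone could produce a convincing difference in all three replicates, and scoring more cells would only sharpen it. A final EdU pulse would identify replicating cells, but would not tell you when they started.

I would therefore change the clock before going ahead. Add a live PIP-degron reporter, whose destruction depends on DNA-loaded PCNA, and define both the 45-minute window and the G1 baseline from the start of its decline. Because that reporter binds PCNA and could compete with your repair protein, use a low-expressing line in which S-phase staining matches that of your current cells. The rest of the paragraph can stand.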